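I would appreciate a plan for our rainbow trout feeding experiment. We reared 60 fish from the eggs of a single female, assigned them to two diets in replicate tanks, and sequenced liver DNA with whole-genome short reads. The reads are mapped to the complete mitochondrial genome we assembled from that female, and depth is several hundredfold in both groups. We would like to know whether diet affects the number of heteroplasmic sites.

Your present alignments are suitable. The reference becomes a concern when a dataset includes deep maternal lineages, since those distant from it can show inflated heteroplasmy and need remapping to closer sequences. All your fish inherited their mitochondria from the female who supplied the reference, so you can proceed directly to counting.

1. Keep properly paired primary alignments with mapping quality over 30, after duplicate removal.
2. At each coding position, require five or more reads with base quality of at least 20. Score it as mixed if the minor allele makes up 15% or more.
3. Tally mixed and missing positions per fish, and flag totals more than 1.5 interquartile ranges above the third quartile.
4. Compare diets with the tank as the experimental unit, presenting the analysis both including and omitting flagged fish.

Inspect unusually high counts for contamination or nuclear copies of mitochondrial DNA, as you normally would. If the diets differ, unequal distance from the reference is not a candidate explanation.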